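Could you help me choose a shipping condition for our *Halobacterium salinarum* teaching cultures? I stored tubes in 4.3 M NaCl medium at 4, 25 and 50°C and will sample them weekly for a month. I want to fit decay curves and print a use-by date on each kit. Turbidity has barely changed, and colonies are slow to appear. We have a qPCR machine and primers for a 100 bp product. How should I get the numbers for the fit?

Your dates depend on excluding dead cells' DNA. Propidium monoazide (PMA) normally does this, but brine and apparently the S-layer hinder it, which would flatten your curves and exaggerate shelf life.

You need both spheroplasts and new primers spanning about 580 bp. Expect over 10 cycles of dead-cell suppression together, but roughly 6 without EDTA and 3 with your present target.

1. Resuspend pellets gently in 2 M NaCl, 25 mM KCl and 15% sucrose. The sucrose supports live cells at this salinity.
2. Add EDTA to 5 mM. After 10 minutes, confirm that live rods have rounded.
3. Split, adding 50 µM PMA to one half. Give both 10 minutes of darkness, then 40 minutes of 470 nm light on ice.
4. Lyse tenfold in water and amplify.

With ΔCt as treated minus untreated Ct, fit the intact fraction, 2^−(ΔCt − ΔCt of live cells), against time. Live controls should shift negligibly, and killed controls (70°C, 10 minutes) at least 10 cycles.

The evidence covers one strain, so check that stored cells tolerate spheroplasting. Confirm your final date by plating, since intact cells may be dead.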